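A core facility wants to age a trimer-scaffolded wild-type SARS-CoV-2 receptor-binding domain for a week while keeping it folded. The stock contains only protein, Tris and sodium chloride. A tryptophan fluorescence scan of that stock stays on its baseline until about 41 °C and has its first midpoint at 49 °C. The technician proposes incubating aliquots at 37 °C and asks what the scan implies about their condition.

Unfolding changes the surroundings of tryptophans, so the fluorescence curve tracks the balance between folded and unfolded molecules. For two states, define K as unfolded divided by folded. At the midpoint Tm, K = 1 and ΔG = 0, giving ΔS = ΔH/Tm.

Treating ΔH as constant gives ΔG = ΔH(1 − T/Tm). Since K = exp(−ΔG/RT), the unfolded fraction is

f = 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]).

This requires a Tm that belongs to the solution being incubated. Borrowing one can fail when detergent is present: in 0.75% CHAPS this domain melts near 37 °C and should be held near 25 °C. Such shifts vary in sign and size, so any new detergent formulation needs its own scan.

Here there is no detergent, and the curve comes from the stock itself. Insert Tm = 322.15 K, T = 310.15 K, R = 8.314 J/mol/K and an illustrative ΔH of 300,000 J/mol. Then f is about 1%.

The proposed hold is 12 °C below the midpoint and precedes the onset. Proceed at 37 °C, comparing receptor binding with a −70 °C reference on days 0, 1, 3 and 7.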